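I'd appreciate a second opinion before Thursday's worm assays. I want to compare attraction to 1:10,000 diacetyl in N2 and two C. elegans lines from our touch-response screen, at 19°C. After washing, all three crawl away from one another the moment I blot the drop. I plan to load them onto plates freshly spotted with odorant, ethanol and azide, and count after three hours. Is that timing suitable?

Yes, your timing suits these strains. I would hold back the odorant if one of them clumped after washing, as mec-4(u253) does for some 15 minutes, since the assay would then begin before it had dispersed. Yours all separate on blotting, which leaves no reason for a pause. Give every plate the same three hours, count the paralyzed worms at each spot, and calculate (odor − control) / (odor + control). Note the proportion trapped and run solvent-only plates to detect side bias. Go ahead on Thursday with the odorant already in place.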